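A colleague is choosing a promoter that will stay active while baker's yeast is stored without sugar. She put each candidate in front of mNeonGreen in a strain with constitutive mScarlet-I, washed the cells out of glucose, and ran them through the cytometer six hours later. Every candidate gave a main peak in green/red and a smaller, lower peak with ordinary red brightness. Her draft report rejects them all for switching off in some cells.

The telling detail is that starved cells lost green but kept red, whichever promoter they carried. Removing glucose strongly acidifies some yeast cells, and acid dims mNeonGreen far more than mScarlet-I, despite their similar commonly quoted pKa values. Identical promoter activity can therefore give two peaks, so the rejections are premature. She should put each candidate in front of mScarlet-I, as the only red protein, and rank them by red height divided by forward-scatter height in unbudded singlets. Identically stored constitutive controls should show green splitting while red/scatter stays single-peaked.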